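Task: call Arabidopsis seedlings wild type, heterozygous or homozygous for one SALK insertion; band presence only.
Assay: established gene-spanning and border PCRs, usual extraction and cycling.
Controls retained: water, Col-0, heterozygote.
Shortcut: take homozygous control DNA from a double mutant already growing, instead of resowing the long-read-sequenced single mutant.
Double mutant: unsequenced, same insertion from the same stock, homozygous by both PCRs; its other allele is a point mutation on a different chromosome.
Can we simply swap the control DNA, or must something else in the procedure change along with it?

A piece of leaf from the double mutant goes into the same extraction buffer as your seedlings, and from then on, all that matters is whether its DNA amplifies and what the primers find at the insertion locus. The second mutation could conceivably make the leaf smaller or richer in inhibitors, but this plant has already been genotyped with both reactions. Its border product shows that the tissue yields usable template, and a modest difference in yield would not affect a call based on band presence.

At annealing, the gene-spanning primers find their sites on either side of the T-DNA, too far apart to give the wild-type product. The border primer and its partner find the junction and give the usual band. A point mutation on another chromosome alters neither those sites nor the distance between them. Had the other allele been a second SALK insertion, the border primer would have had another place to bind, which would have deserved some thought. A single changed base brings no such sequence into the tube.

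What you give up is the long-read description of the control. SALK lines can carry extra insertions or rearrangements, and these might have segregated differently during the cross. But the insertion comes from the same stock, and you only need this DNA to give a border band and no gene-spanning band, which it has already done. Knowing the rest of its genome would not change how you score any seedling.

By the time the products reach the gel, the ordinary failures are also covered. Water reveals reagent contamination, Col-0 shows that the gene-spanning reaction works and the border band is specific, and the heterozygote shows that each allele is detectable at one copy. Your calls therefore never rest on the homozygous control alone, and resowing would cost weeks to give you the same pattern in that lane.

Go ahead and swap in the double mutant DNA, leaving the rest of the procedure as it is.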